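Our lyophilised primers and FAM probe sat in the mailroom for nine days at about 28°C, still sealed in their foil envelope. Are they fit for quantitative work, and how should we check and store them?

Yes, they should be fine for quantitative work. Dry oligos are routinely shipped at ambient temperature and tolerate weeks of it, and the foil has protected the FAM from light. I wouldn't reorder.

Spin the tubes before opening, since the pellets can come loose in transit. Dissolve each to 100 µM in nuclease-free 10 mM Tris with 0.1 mM EDTA at pH 8, using 10 µL per nmol on the label. Leave them for ten minutes or so, vortex and spin again. Make 10 µM working aliquots and store everything at minus 20°C, with the probe in amber or foil-wrapped tubes. An aliquot in regular use can stay in the dark at 4°C for a few weeks, which saves repeated thawing.

The only check needed is the one you would give any new lot. Run five or six tenfold dilutions of a known template in triplicate, with no-template controls. Use your established concentrations, or start with 400 nM of each primer and 200 nM probe. Look for 90 to 110% efficiency, an R squared of at least 0.98, replicates within about 0.3 cycles except near the detection limit, and clean blanks. If you have the previous lot, run it alongside at the same threshold, where it should agree within about half a cycle.

Should anything look off, check the resuspension volumes and make fresh standards first, then swap old and new primers and probe separately to locate the problem. A degraded probe typically shows high starting fluorescence and a small rise in the raw traces. Otherwise, keep that first curve as your reference for the lot and go ahead with your samples.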